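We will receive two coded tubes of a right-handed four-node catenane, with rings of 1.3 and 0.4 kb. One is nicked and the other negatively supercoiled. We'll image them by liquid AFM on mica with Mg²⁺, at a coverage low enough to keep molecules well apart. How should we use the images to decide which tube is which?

Chance overlaps between molecules would normally be a worry, but your sparse coverage takes care of them. What needs thought is that you are identifying a state by its shape after sticking it down. Attachment can erase a familiar signature and let a competing one show through.

Mg²⁺ mica removes most of the crossings that make small supercoiled DNA look compact. The right-handed link, however, induces positive writhe, which probably gathers a nicked ring into a loop while negative supercoiling holds that loop off. Picking the tangled sample as supercoiled would swap your labels.

For this construct, the tube with more clustered molecules should be the nicked one. First image nicked and supercoiled unlinked plasmids in your buffer to confirm that few plectonemes survive. Then, for each catenane, count the crossing regions and their branches, and record it as open, taut, bow-tie, clustered or unclassified. Include molecules you can't trace. Compare the two distributions, and assign the more open population to the supercoiled tube.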